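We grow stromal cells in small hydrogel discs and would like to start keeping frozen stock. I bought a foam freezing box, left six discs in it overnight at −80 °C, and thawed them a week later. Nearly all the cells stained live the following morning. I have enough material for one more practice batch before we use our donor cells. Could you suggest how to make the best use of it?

First find out how fast your box cools. Boxes sold for 1 °C/min can differ about threefold in cooling time, and cells injured by freezing can still stain live the next morning.

Put a logging probe rated for −80 °C in a vial holding your usual volume of freezing medium. Fill the other slots as planned, seal the lid around the wire, and follow your entire procedure, recording every minute until the temperature settles. Do about four runs. The fall from −10 to −40 °C should take roughly 30 minutes, and reaching −80 °C within an hour is a warning. If it is too fast, add insulation or thermal mass, or change boxes, and log again. Then keep the load, starting temperature and shelf position constant.

Now use the practice batch, leaving some discs unfrozen. At 24 and 96 hours after thawing, compare dead fraction, total cells, spreading and a secreted factor such as VEGF. Commit the donor cells only if viability holds, growth resumes and the factor accumulates.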